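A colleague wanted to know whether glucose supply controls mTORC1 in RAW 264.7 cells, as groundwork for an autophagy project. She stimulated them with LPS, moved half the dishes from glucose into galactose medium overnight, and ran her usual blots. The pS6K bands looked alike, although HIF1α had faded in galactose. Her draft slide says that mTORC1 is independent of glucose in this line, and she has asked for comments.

The slide claims more than the experiment can show, because the cells always had a sugar available. Activated dendritic cells given galactose cease producing nitric oxide, regain respiration and avoid switching on AMPK. Their mTORC1 stays active, even though simple glucose shortage suppresses it. The faded HIF1α does not demonstrate energy stress, as HIF1α has a separate glucose requirement.

She should repeat the work by reducing glucose and adding nothing in its place. After 8 hours of LPS in normal medium, she should wash the cells into 10, 2, 0.5 and 0 mM glucose with dialysed serum. Galactose at 10 mM and a 20 nM rapamycin control can run alongside. Roughly 20 hours later, she should assess survival and probe pACC, pS6K, pS6 and HIF1α.

If healthy cells lose pS6K as glucose falls, her conclusion reverses. The respiratory explanation comes from one dendritic cell system, so she needs to check it in this line. It predicts that pACC will increase in low glucose but hold steady in galactose.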